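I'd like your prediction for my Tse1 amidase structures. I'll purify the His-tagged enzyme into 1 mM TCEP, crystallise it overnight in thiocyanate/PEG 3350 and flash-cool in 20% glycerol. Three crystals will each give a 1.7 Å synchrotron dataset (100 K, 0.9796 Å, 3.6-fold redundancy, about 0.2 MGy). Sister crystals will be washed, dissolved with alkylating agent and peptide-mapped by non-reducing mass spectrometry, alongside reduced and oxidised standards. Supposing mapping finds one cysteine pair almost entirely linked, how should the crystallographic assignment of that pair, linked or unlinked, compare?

A crystal structure averages over all the molecules illuminated, and a disulfide appears as continuous density between sulfurs about 2.05 Å apart, which is easy to distinguish from two free thiols at 1.7 Å. X-rays also release electrons that disulfides readily capture, so I should ask whether collection could open the bond. To reverse the assignment, it would have to break in a large fraction of the molecules. At 100 K that generally takes doses of the order of megagrays or more, and your 0.2 MGy is roughly a hundredth of the usual 20 to 30 MGy limit. A susceptible bond might show a trace of difference density, but the linked form would still dominate. As for the TCEP, the sister crystals have had the same exposure, so the mapping already reflects whatever it did.

I expect all three structures to agree with the mass spectrometry and show that pair as linked. You should be able to model a disulfide at or near full occupancy, with connected sulfur density and normal geometry.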